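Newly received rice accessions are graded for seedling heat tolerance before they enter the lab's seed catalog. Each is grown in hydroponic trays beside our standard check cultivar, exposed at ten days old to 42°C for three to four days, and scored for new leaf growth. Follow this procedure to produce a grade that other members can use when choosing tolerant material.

1. Divide each accession and the check between 70% relative humidity and nearly saturated air. At 70%, hot leaves can transpire themselves to death above a full tray, so a lone score mixes water conservation with other tolerance. Saturation can raise survival despite the loss of cooling.

2. Replenish the solution daily and use a duration that gives partial survival, because extreme scores cannot rank accessions.

3. Monitor leaf temperature and water content for 36 hours or more. Leaves that are drier but no hotter at 70% support dehydration as the cause of extra deaths. Do not skip this, as the effect is untested in most accessions.

4. Count regrowth after about ten days of recovery. Use three separate runs of roughly 50 plants per group to cover run variation.

5. Enter both margins over the check in the catalog. Mark a lead that diminishes in saturated air as probable water retention, and one that endures as possible additional protection. An accession can earn both marks.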